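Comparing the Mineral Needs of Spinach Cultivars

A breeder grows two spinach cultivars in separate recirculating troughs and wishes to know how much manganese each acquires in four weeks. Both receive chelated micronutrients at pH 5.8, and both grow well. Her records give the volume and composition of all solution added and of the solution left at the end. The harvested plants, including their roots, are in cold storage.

Most people would first subtract the manganese remaining from the manganese supplied. However, the share of that difference missing from the plants varies from zero to more than half. Chelation, steady pH and balanced budgets for other nutrients do not guarantee agreement, and roots cannot be presumed to contain the shortfall.

Instead, dry, weigh and analyze young leaves, mature leaves and roots separately, then calculate uptake = Σ(dry mass × measured concentration). Where tissue cannot be analyzed, quote depletion as an upper limit. The gap is too variable for a standard correction.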